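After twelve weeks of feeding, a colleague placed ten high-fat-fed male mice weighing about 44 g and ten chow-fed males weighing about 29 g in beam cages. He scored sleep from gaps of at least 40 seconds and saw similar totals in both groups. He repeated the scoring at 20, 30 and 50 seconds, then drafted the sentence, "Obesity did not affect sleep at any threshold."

This conclusion should be removed. Beam scoring can erase the hour or two of extra daily sleep that EEG detects in diet-induced obese mice. All four thresholds share that weakness, so their agreement does not support the claim.

He should compare each mouse's counts by light phase and in two-hour bins, report them as locomotor activity, and state that sleep remains undetermined. Because diet can change sleep without changing movement to match, a sleep claim requires EEG/EMG in both groups, recorded under conditions that preserve normal weight gain.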